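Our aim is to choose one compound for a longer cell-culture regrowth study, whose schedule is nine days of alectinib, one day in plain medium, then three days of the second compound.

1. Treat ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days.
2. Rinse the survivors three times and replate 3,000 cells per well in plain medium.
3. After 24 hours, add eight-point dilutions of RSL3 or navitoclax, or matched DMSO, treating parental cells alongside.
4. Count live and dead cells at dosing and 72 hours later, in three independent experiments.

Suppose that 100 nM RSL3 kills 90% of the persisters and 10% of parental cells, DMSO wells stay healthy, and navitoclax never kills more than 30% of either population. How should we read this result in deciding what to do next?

A 90% kill of persisters against 10% of parental cells is a large separation, and counting live and dead cells at both ends means it is unlikely to be growth arrest mistaken for death. Healthy DMSO wells also argue against the survivors simply dying from rinsing, replating or the delayed effects of alectinib.

I do wonder whether all the alectinib leaves. It is lipophilic, so some could stay in the cells through three rinses and seep into the fresh medium, making this partly a combination effect. Conversely, a day without drug may let the cells begin to leave the persister state. Either would matter for a claim about persisters in general. But the longer study uses the same nine days of alectinib, one day off and three days of treatment, so I expect any carryover or recovery to occur there too. Both are part of the treatment being chosen.

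Navitoclax binds strongly to serum proteins, so much of it may never reach the cells, and it might work better with alectinib still present. Neither possibility rescues it for this schedule, where it never exceeded 30% killing across eight concentrations. RSL3, for its part, can react with proteins other than GPX4, so I would not call the death ferroptosis from these counts alone. The choice of compound does not depend on that label.

Replating is the one step that the longer schedule does not mention. Sparse cells tend to be more vulnerable to RSL3, so undisturbed clusters of survivors might respond less. The parental cells treated alongside make general toxicity at this seeding density unlikely, though the size of the persister kill could still depend on it. As for the remaining tenth, these cells may well repopulate the culture, and finding that out is the purpose of the next study.

Assuming the three experiments agree, I am confident that RSL3 is the better of the two compounds on this schedule. I would go ahead with it at 100 nM in the regrowth study, keeping the same rinsing, replating and cell density.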